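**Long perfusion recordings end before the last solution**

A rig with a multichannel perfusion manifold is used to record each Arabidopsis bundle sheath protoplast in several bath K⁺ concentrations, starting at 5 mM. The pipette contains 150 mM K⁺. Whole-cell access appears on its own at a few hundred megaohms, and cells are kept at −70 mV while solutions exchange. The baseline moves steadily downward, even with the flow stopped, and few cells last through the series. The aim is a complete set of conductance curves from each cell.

**Likely cause:** Suspect the sustained negative hold. Waiting near the K⁺ equilibrium potential seems gentle, but in leaf protoplasts that break in ahead of a gigaseal, it often leads to escalating inward current and cell loss.

**Remedy:** Use a 0 mV command for every waiting period, although K⁺ channels are open there.

1. Select 0 mV before touching a fresh cell, because you cannot predict break-in.
2. Let the current subside to a steady level, which generally takes ten minutes or less. Increasing inward current signals a failing cell.
3. Measure input resistance and access with small steps. Even a bad seal looks quiet near zero.
4. Deliver one-second pulses from +120 to −160 mV, spaced by 20 mV, each followed by a 30 ms ramp from +70 to −70 mV. Short negative excursions are tolerated.
5. Go back to 0 mV for 20–30 seconds after every sweep, and stay there throughout each solution exchange.

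**Analysis:** Do not apply ordinary leak subtraction, since about two-thirds or more of the AKT2-like conductance can be active at this hold. Correct for your junction potential. With gluconate inside and dilute chloride outside, a zero command can mean about −23 mV.

Verify that the ramps are linear, divide their slopes by membrane area, and fit each cell in each bath with

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

V is the corrected pulse voltage, G_b the background including leak, G_max the plateau, z the gating charge, and V½ the midpoint. The ramps intersect at the gated current's reversal potential. Expect this to move positively in higher K⁺, perhaps by only a third of the Nernst prediction.

**Limits:** This remedy reflects a single laboratory's work with protamine-coated pipettes, and no mechanism or voltage threshold is established. If your design requires a more negative hold, compare drift and survival in pilot cells first.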